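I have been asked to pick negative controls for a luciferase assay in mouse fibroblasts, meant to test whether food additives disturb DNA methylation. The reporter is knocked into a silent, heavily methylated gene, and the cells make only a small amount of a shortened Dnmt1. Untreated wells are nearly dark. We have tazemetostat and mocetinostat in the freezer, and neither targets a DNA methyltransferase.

I can't count on either staying dark. Scarce, shortened Dnmt1 may preserve methylation while silencing weakens, probably because it recruits histone-modifying repressors poorly. Blocking EZH2 or class I HDACs alone could then raise luminescence tenfold or more with methylation untouched. That expectation rests on one human cell background, so I'll titrate both drugs for 72 hours in these and wild-type reporter fibroblasts, dividing by each line's own vehicle signal. Wild-type cells should respond far less. Any glowing well, additives included, needs promoter bisulfite sequencing before I call it demethylated.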